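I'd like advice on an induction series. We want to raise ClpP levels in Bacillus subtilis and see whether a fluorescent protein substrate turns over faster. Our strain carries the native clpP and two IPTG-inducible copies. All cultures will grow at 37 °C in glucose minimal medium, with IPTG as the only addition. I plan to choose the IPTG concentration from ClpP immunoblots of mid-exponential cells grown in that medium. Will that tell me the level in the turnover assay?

A ClpP band is the combined output of all three genes under the conditions in which the cells were growing. It misleads when those conditions change between measurement and use. That happens in extra-copy B. subtilis exposed to acyldepsipeptides: the drug induces the native gene, and added copies that looked well expressed end up supplying only a minor share. Your cultures never meet that drug, so your blot measures the very condition you will use.

1. Grow independent cultures across your IPTG range, including an uninduced culture and the parent strain.
2. Harvest at the cell density and induction time planned for the turnover assay.
3. Load equal total protein, and use a dilution series to keep the ClpP signal within the linear range.
4. Normalise each band to total protein and express it relative to the parent.
5. Record growth alongside, since growth also dilutes your fluorescent substrate.

Pick the IPTG concentration that gives the increase you want, and run the turnover assay in that same medium.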